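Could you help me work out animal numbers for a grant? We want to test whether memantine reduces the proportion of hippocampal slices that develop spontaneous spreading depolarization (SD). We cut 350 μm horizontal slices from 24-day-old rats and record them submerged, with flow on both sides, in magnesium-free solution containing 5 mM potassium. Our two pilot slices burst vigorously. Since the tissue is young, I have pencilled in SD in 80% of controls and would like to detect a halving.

Change the preparation before calculating numbers. Submerged rat slices in this solution give little or no SD, even when young and superfused on both sides, so memantine would have almost nothing to prevent.

Your 80% is a reasonable expectation for mouse slices with two-sided flow. Switch to mice and keep your chamber, because flow over the top alone lowers that to about 20%. If rats are essential, use a true interface chamber and establish its baseline, or make seizure-like events your outcome, expecting them in about three quarters of slices.

These rates rest on limited evidence, so pilot the new preparation at 32°C and 5–7 mL/min. Record in CA3 for a full hour, identifying SD by a negative DC shift of a few millivolts with a slowly travelling optical wave.

For 80% power at a two-sided 5% level, slices per group are approximately 7.84 × [p₁(1 − p₁) + p₂(1 − p₂)]/(p₁ − p₂)². Control and treated rates of 0.8 and 0.4 give about 20. Treat that as a minimum, increase it for clustering within animals, and divide by usable slices per mouse.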